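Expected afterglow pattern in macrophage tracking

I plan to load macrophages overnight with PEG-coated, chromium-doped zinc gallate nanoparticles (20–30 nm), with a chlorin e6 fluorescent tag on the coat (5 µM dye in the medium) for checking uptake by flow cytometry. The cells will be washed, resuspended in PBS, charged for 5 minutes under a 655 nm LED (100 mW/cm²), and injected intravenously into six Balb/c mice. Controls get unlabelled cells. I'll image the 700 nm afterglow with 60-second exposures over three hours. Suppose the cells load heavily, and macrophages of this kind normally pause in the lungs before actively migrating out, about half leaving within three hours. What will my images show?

Your camera will detect trapped charge recombining in zinc gallate, which glows equally well in a live macrophage, a dead one or a Kupffer cell that has eaten the debris. Unlabelled controls cannot distinguish these, so the state of the cells after charging matters.

Could the particles themselves be phototoxic? Red light excites chromium without driving the band-gap photochemistry of ultraviolet-irradiated titanium dioxide, and the afterglow is far too faint to deliver a substantial dose.

The tag is much more serious. Chlorin e6 is an efficient singlet-oxygen photosensitiser with a strong absorption band near 655–665 nm. Your charging step delivers 30 J/cm², whereas roughly a few J/cm² commonly kills cells loaded with micromolar chlorin. Attachment to particles may quench it somewhat, but heavy loading makes adequate protection unlikely. Washing leaves the internalised dye in place, and the cells may still look intact at injection.

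I expect a bright lung signal that fades as the afterglow decays, without the normal migration of half the cells. Dead and dying macrophages will lodge in lung capillaries, and any liver or spleen signal will probably be mostly debris and released particles. Controls will be essentially dark. Neither lung fading nor liver accumulation would demonstrate migration.

Omit chlorin e6, or use a tag that does not absorb at 655 nm, such as Alexa Fluor 488. Before injecting, compare viability and chemotaxis in charged and uncharged cells several hours after illumination. Then measure the lung's share of total signal, with killed, loaded cells as a passive-clearance control.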